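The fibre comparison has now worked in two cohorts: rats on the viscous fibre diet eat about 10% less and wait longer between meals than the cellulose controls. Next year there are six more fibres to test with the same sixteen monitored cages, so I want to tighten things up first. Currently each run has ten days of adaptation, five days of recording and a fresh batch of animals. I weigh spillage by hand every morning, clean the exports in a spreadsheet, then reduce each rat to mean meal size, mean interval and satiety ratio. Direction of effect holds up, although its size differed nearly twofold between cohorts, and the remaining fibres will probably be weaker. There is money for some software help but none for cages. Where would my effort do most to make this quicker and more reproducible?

Your biggest gain is to test fibres within the same rats. A twofold swing in a 10% effect could easily be sampling noise with eight per group, and weaker fibres will get lost in it.

- Run two cohorts of sixteen, each receiving three new fibres, cellulose and your viscous reference in balanced order. Pilot this for carryover first, since fermentable fibres have lingering gut effects. If these persist, use parallel groups with a cellulose baseline for every rat.
- Adapt animals in ordinary cages with matching hoppers, moving them in two days before recording. Staggered cohorts can then share the monitors, roughly doubling throughput. Keep the ten days unless daily intakes show an earlier plateau.
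- Spend the software money on one script that reads raw exports, flags faults, applies a fixed meal definition and retains every meal. Validate it on both existing cohorts, and use those data to estimate power and whether three recording days would do.
- Choose one primary outcome, probably daily energy intake, with meal size and interval explaining it. Analyse with a mixed model including rat and period.
- In place of the satiety ratio, which ignores earlier meals, try regressing each interval on gut fullness at its start, separately for light and dark. Estimate fullness x by adding meals and emptying as dx/dt = −k√x, with one k fitted to controls. Check that it predicts intervals better on your diets. Viscous fibre can slow emptying, so a steeper slope need not mean greater sensitivity.

Keep weighing spillage until you know it is small and similar across diets, because fibres change how pellets crumble, and that alone could mimic a weak effect.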